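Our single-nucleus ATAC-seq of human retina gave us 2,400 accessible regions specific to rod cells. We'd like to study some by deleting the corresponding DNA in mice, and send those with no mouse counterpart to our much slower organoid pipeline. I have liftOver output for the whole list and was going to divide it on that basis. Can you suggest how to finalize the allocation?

Dividing the list now would send regions to organoids that could be studied in mice. Chains miss orthologous sequence that other alignment pipelines detect, whichever assay produced the intervals. With assemblies matched, run liftOver at minMatch 0.1 and also query the independently built Ensembl EPO mammalian alignment, accepting one or more bases aligned to mouse bases. Anything placed by either is a mouse candidate, and only regions placed by neither go to organoids by default. Before designing a deletion at a rescued locus, verify the flanking gene order, because some placements may be spurious.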